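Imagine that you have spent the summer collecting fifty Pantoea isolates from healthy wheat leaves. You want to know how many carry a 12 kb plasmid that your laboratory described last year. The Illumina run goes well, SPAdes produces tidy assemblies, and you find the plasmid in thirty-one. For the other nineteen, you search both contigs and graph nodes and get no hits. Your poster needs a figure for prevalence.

What you can print today is "at least 62 percent". An assembler simplifies its data, and an entire plasmid can disappear along the way, even from an excellent run. You looked in two places, yes, but the contigs were made from that graph. You have questioned the same witness twice.

The reads are the witness you still need. For all nineteen, align trimmed reads to the plasmid and the isolate's contigs together, so shared sequence shows as ambiguous. Ask what proportion of plasmid bases are covered, and what you get when you divide median plasmid depth by median chromosome depth. Let verified carriers and noncarriers set your cutoffs. Coverage almost all the way round, at the depth carriers show, gives you another carrier. A lone transposon doesn't.

Follow up with plasmidSPAdes, which may recover the sequence, although its silence proves nothing. Use PCR on the original extract for weak signals. And when plentiful reads show nothing specific to the plasmid, your poster should say "not detected in the reads".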